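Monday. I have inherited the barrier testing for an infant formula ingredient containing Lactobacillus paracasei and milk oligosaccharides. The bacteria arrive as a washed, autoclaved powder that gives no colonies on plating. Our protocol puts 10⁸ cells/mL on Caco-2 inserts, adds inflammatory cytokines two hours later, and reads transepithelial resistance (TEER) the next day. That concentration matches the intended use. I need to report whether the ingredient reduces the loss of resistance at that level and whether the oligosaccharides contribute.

Is there any reason to change the dose? I would worry with live lactobacilli left overnight with oligosaccharides. Their joint protection can peak around 10⁵ cfu/mL and be lost above 10⁷, perhaps partly because a heavy inoculum reaches full density with or without the sugar. That would call for a tenfold series under challenge, centered low.

But this powder has been autoclaved and yields no colonies. It cannot multiply or ferment anything, so the amount I add is the amount present in the morning. Dropping to 10⁵ would just deliver a thousandth of the material I was asked about. I will use the existing protocol.

1. I will measure baseline TEER, subtract the blank insert, and distribute mature monolayers evenly among treatments.
2. I will prepare vehicle, powder at 10⁸ cells/mL, oligosaccharides at their intended concentration, and both together.
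3. Each treatment will go onto two sets of inserts. After two hours, one set will receive cytokines and the other will receive carrier.
4. The next day I will read TEER at the same temperature as before and calculate R, the final value divided by baseline. I will check cell viability too.
5. I will calculate the percentage of loss prevented as 100 × (R_treated − R_cytokine)/(R_untreated − R_cytokine). Here R_treated comes from challenged, treated wells, and R_untreated comes from wells with neither treatment nor cytokines.
6. I will repeat this on three independent passages and report means with confidence intervals. Comparing the combination with powder alone will show what the oligosaccharides contribute.

Killed cells may well do nothing. If so, I will report no detectable protection at the intended concentration. Should anyone later want to know about other concentrations, an ordinary dose-response curve for this powder will answer that.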